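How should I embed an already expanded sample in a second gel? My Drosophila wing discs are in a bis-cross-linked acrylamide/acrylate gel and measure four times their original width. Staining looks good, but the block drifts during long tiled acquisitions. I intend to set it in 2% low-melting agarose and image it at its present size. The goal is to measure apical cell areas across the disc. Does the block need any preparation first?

Make up the agarose in pure water, because buffer salts would shrink your expanded block. Beyond equilibrating in water, the block needs no preparation.

A second embedding raises a chemical concern when it involves another radical polymerization. Growing acrylamide chains can capture unreacted vinyl groups left by bis in the original gel, joining networks that must later swell. That is the reason for treating gels with persulfate and TEMED between castings in uncleaved iterative expansion. Your second material is agarose, which sets by cooling and does not react with those groups.

Melt it and let it cool until it is just warm but still liquid. Wick excess water from the block, lay it sample side down on the glass, and pipette agarose around it without letting any run underneath. Once it has set, cover it with water and let it settle before tiling.

Measure the linear expansion factor from landmarks in the mounted disc, then divide each cell area by the square of that factor.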